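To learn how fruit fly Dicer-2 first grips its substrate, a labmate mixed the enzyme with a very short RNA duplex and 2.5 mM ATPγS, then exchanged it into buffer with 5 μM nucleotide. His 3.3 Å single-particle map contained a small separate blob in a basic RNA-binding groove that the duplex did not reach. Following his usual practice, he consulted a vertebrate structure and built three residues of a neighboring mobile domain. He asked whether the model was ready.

It is not ready until ATPγS has been tried. The unfilled groove met 2.5 mM nucleotide and may have kept some through buffer exchange, whereas mobile domains often differ between species. Remove the three residues. If the blob is nucleotide-sized and truly unconnected, fit ATPγS, checking for base stacking and phosphate contacts, and cross-validate it against other solutes with half-maps. This explanation has little precedent, and a sample lacking ATPγS tests it directly. If the fit survives, report a likely preparation artifact and give the mixing concentration. Otherwise, leave the blob unassigned.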